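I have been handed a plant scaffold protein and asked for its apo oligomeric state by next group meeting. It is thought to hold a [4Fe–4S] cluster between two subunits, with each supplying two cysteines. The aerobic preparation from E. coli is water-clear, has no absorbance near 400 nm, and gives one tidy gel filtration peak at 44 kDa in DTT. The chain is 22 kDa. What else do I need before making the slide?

I am tempted to write "apo dimer," but my spectrum only excludes a cluster. Zinc picked up during expression could be joining those same cysteines invisibly, and DTT would leave it there. I could be doubling the true size and getting the assembly order backward.

My first job is therefore thorough stripping: 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, overnight at room temperature. I cannot count on a quick EDTA wash. I will run stripped and untreated samples at equal concentrations on one calibrated column in degassed, reducing buffer. Movement toward 22 kDa would implicate metal.

I also need the cysteine-to-alanine mutant, with folding checked by circular dichroism. If it is monomeric with or without chelator, I have located the bridge.

Then I will remove the chelator, reconstitute anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, and desalt. Cluster-driven assembly should turn part of the wild type into colored dimer while the mutant stays monomeric.

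The precedent is thin, so I will request metal analysis before and after stripping. For now, my slide says "unassigned."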